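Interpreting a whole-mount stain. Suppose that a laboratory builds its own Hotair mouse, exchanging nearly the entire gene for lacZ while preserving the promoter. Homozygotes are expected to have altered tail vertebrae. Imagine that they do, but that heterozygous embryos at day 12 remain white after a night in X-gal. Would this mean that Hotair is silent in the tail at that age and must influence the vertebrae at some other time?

It would not. Hotair RNA is expressed in the embryonic tail bud and genital tubercle, and an allele can disrupt the gene without reporting it. The established 2.3 kb replacement from exon 1 behaves this way despite its intact upstream sequence. A 0.43 kb replacement from exon 2 produces the same vertebral change and stains faithfully. Abnormal vertebrae therefore offer no assurance that lacZ works.

An independently made large replacement may report properly, so the white embryos call for a diagnosis. Repeat the stain with heterozygotes, wild-type littermates and embryos from a dependable lacZ strain in one batch. Probe stage-matched wild-type embryos for Hotair RNA. If the dependable strain is also white, correct the staining procedure. If it turns blue and the RNA is present, white heterozygotes point to the allele.

In that event, retain the line for skeletal work. Map expression with the entire exon 2 design, which replaces only 0.43 kb and preserves exon 1 and intron 1.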